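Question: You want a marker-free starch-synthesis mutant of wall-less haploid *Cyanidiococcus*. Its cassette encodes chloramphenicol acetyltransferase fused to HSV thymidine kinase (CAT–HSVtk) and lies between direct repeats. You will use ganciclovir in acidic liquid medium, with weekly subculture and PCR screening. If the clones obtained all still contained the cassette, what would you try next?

Model answer: The procedure has two components, a marker and a drug, whose partnership was established in other organisms. When such a pair is moved to another genus, the drug can be ineffective although the marker is sound. Unchanged cells then multiply and hide the few recombinants.

This is the known behaviour of ganciclovir in CAT–HSVtk *Cyanidiococcus*, unlike in *Galdieria*, and it remains unexplained. Inhibition is slight across the doses tried, so adding more is unpromising, and rebuilding the construct could waste a usable strain.

I would change the kinase substrate to 5-fluoro-2′-deoxyuridine, at 10 µg/mL in medium lacking chloramphenicol. Mutant and wild type would each have treated and untreated cultures. On day 7, I would look for death of most treated mutant cells and survival of wild type. I would leave the dying culture incubating, expect outgrowth near day 21, and verify clones by PCR and renewed chloramphenicol sensitivity.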